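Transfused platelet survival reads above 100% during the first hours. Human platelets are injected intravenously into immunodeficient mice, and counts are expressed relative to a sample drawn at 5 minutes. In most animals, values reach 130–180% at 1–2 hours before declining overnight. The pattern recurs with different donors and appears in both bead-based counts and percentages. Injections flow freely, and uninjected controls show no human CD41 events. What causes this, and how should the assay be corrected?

The likeliest cause is temporary sequestration. Platelets mildly activated by collection, washing or storage can lodge in the spleen, liver and lungs just after injection, then return to the circulation. The 5 minute sample already lies in that dip, so you see only the rise, and everything normalized to it is inflated. Agreement between beads and percentages, clean controls and easy injections argue against counting errors, background and extravasation.

Express results as recovery of the injected dose: human platelets per ml multiplied by blood volume, roughly 0.07 ml per gram, divided by the number injected. Locate the trough and plateau with a pilot sampled at 1, 3, 5 and 30 minutes and 1, 2, 4 and 24 hours, staggered across mice if necessary. Fit survival from the plateau onward, using the same starting time for all groups, and report early recovery and area under the curve too.

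To reduce the dip, prepare platelets at room temperature with prostacyclin or PGE1, rest them for 30 to 60 minutes, and check CD62P and aggregates before injection. Accompanying leukocytes may also promote rebound, though their role is uncertain. If your preparation contains many, compare it with a leukoreduced portion.

A poor first bleed could also contribute, since a cold, squeezed or recently injected tail gives unreliable samples. Compare it with another site at 5 minutes in a few mice. Low human counts at both support sequestration, whereas a low tail count alone means you should change sampling site.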